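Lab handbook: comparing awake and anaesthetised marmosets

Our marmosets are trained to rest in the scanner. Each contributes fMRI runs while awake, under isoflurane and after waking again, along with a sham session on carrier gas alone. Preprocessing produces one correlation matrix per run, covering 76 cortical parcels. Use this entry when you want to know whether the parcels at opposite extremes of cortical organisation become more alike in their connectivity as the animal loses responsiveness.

Use diffusion map embedding and measure the first gradient's range, its maximum minus its minimum. Steps 1 and 2 matter most, because the stock combination of 10% density and normalized angle can overlook contraction on an atlas this coarse.

1. Record the primary settings before comparing states, so the results cannot steer you. A cosine kernel with 10% density and alpha 0.5 is sensible.

2. Vary kernel and density widely. Add normalized angle at 10%, 50% and 90% density, entered in BrainSpace as sparsity 0.9, 0.5 and 0.1. Include denser cosine versions without assuming the benefits stack. Heavy thresholding removes weak links, and normalized angle squeezes similarities together, which may explain the lost sensitivity. Leave alpha alone, since it has little influence.

3. Confirm that each affinity graph is connected. Sparse cosine graphs sometimes split, pushing eigenvalues towards one and exaggerating range under λ/(1−λ) scaling. If any does, increase density for the whole dataset.

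4. Contrast states only within one configuration, because the settings change the scale. Publish standardized effect sizes for all configurations. Never pick the smallest p-value or call a default null evidence of no change.

5. Look for the same direction throughout. Check that range rebounds on waking and holds steady during sham sessions, since this helps tie the change to arousal.

6. Calculate the second gradient's range and the dispersion, obtained by summing the parcels' squared distances from their centroid over three gradients. These can catch changes outside the first axis. If you are tracking arousal, consider eigenmode-based hierarchical integration as well, which may follow it more closely.

This advice rests on limited macaque evidence with a single atlas, and the pipelines have not been tested directly against each other. Use step 5 to judge how well it carries over to marmosets. Do not assume that cosine is best for fine atlases, human scans or mapping gradient layout.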